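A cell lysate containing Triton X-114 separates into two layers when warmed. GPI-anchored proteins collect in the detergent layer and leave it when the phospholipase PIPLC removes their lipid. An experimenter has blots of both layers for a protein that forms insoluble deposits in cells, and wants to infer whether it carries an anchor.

Partitioning depends on exposed lipid. Aggregation probably hides some, so an aqueous band can contain anchored protein. It follows that the whole lysate needs denaturing, in 3 M guanidine hydrochloride, before any separation.

Cleavage, however, requires active enzyme, and sixfold dilution to 0.5 M is insufficient. Therefore dilute, separate, discard the aqueous layer, and rediscover the enzyme's working range by diluting the detergent layer:

Residual guanidine ≈ 0.5 M × 50 µL retained / 600 µL final ≈ 0.04 M.

Now digest and separate again. PIPLC-dependent loss from detergent indicates anchoring. The exact guanidine tolerance is unknown, so confirm that a known anchored protein shifts.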